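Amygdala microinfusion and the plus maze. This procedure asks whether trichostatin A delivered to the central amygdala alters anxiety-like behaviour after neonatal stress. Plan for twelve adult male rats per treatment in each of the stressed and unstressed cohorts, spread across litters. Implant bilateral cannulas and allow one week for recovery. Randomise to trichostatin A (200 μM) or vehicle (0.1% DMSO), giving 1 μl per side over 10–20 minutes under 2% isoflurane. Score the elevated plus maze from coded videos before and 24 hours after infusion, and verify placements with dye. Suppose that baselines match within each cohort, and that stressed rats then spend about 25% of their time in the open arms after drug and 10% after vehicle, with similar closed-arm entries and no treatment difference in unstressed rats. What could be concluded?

Open-arm time reflects avoidance of exposed places, but also mobility and prior handling. Solvent, fluid injection or isoflurane could each influence it. Both groups, however, receive the same procedure, with 0.1% DMSO as the matched vehicle, and are tested a day later, long after the anaesthetic has cleared. If trichostatin A were inert, these effects would move both groups together. They cannot reasonably produce a 15-point gap between randomised groups with matching baselines. Similar closed-arm entries also argue against general stimulation or sedation.

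The second exposure to the maze deserves thought, because rats commonly avoid the open arms more on retesting. A drug that disrupted memory of the first trial could thus appear anxiolytic. Yet general forgetting should also raise open-arm time in unstressed rats, and it does not. Retesting may lower the absolute values, but it is shared by the treatment groups and is an unlikely explanation for the difference.

Anatomical spread is a more realistic limit. One microlitre corresponds to a sphere about 1.2 mm across even before diffusion, comparable to the central nucleus, so neighbouring amygdala tissue will probably receive some drug. Dye confirms placement without excluding that contribution. This qualifies the precise site of action while leaving the treatment effect intact.

The supported conclusion is that trichostatin A infused at the central amygdala reduces anxiety-like behaviour in neonatally stressed adult male rats 24 hours later, raising open-arm time from about 10% to 25% relative to vehicle, without an evident locomotor change or a detectable effect in unstressed rats. The claim of selectivity should rest on the stress-by-treatment interaction, and calling it a reversal requires that stressed rats were more avoidant to begin with. The result is consistent with histone deacetylase activity helping to maintain the behaviour, although that mechanism has not been measured directly.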